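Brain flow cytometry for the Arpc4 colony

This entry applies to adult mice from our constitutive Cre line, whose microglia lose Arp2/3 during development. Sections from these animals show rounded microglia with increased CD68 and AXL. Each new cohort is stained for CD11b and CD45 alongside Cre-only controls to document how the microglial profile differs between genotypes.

The usual first move is to gate CD11b-bright cells and seek higher CD45. Here that can miss the most altered microglia.

1. Start from live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, because CD11b can fall sharply.
2. Search the CD45-low band, because these reactive cells can stay there.
3. Inspect all CD11b intensities against a fluorescence-minus-one control, because separate high and low populations may appear.
4. Report any split as low/(low + high) per mouse, because medians hide it.
5. Verify the pattern yourself, because only one model supports it.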